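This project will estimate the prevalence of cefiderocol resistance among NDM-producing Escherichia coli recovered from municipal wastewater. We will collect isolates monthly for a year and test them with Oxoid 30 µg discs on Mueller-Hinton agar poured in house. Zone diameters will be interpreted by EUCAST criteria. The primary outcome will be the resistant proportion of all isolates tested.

Every zone within or below the area of technical uncertainty will be followed by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. In NDM-producing Enterobacterales, discs can indicate resistance that commercial microdilution does not confirm, even well short of a borderline reading. Our discs and agar have not been assessed for this, so we will tabulate agreement for the first 20–30 isolates below that area while continuing confirmation. Clearly susceptible zones will be accepted. The primary outcome will count only isolates with minimum inhibitory concentrations above the current EUCAST breakpoint of 2 mg/L, divided by all isolates tested.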